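The usual buffer for T7 RNA polymerase has a pH of 7.5 to 8. Some related enzymes work best near 6.5, so screening them in that buffer makes capable RNA producers look like rejects.

Drug testing can err the other way. A formulation in an acid-resistant polymer releases well in standard simulated intestinal fluid, but poorly at the lower pH reported in fed monkeys, so absorption is overpredicted. Both results depend on how near the default lies to the material's own preferred range.

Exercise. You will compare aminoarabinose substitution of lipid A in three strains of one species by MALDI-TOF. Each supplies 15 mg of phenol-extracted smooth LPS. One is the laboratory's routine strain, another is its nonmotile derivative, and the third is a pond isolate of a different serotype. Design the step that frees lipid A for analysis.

Solution. The tempting choice is one default for dissimilar samples, which would underrepresent any needing something else. Hydrolysis severity now takes the place of pH. Success with the routine strain may overpredict release from the pond isolate, leaving you to estimate substitution from an atypical minority of molecules. Yet harsh treatment throughout could strip off aminoarabinose itself.

Cleavage must be verified strain by strain, because even one species can include a member needing about fourfold acid, SDS and time. Start small, with 1% acetic acid and 1% SDS at 100°C for an hour, and look for ladder loss by silver-stained SDS-PAGE. If necessary, advance to 2% and then 4% of both, sampling hourly for four hours, and keep the mildest conditions that succeed. Cross-check escalated samples using independent LPS in 1 M acetic acid. Since both acid methods could cause the same damage, also expose the routine strain to standard and stronger conditions and look for aminoarabinose losses of 131 Da.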